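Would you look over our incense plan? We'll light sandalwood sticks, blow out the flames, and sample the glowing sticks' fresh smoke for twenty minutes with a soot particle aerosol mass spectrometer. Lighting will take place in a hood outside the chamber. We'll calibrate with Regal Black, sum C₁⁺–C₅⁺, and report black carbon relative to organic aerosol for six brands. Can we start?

Soot from ignition would be most reviewers' first complaint, but you light the sticks elsewhere.

My concern is the assumption that a vigorous step performs only its assigned task. Other susceptible material experiences the same conditions, and may become something new before anyone identifies it. In synthesis, reducing a nitro group on a morphine-like compound over palladium in hydrochloric acid can also chlorinate it. Nobody has established how, but the byproduct comes from the procedure.

Your laser is assigned to vaporize soot, yet a glowing stick will feed it mostly organic particles. In smoke from smoldering forest fuels, it probably chars such material, and C₅⁺ and heavier ions can reach about 90% of the cluster signal. I can only suspect the same for incense, but it would raise your ratios, and your sootiest brand might merely be the one whose smoke chars most readily.

Before starting, change the black carbon sum to C₁⁺–C₄⁺, because C₅⁺ is the largest part of that excess. Recalculate the Regal Black ionization efficiency with those four ions, and use organic aerosol from the same laser-on periods. Keep fitting through C₂₅⁺ as a diagnostic: a share near 0.9 for C₅⁺–C₂₅⁺, with prominent C₅⁺, would suggest the artifact. To settle it, measure thermal-optical elemental carbon (EC) and organic carbon (OC), subtracting adsorbed vapor with a quartz filter behind Teflon. If incense is affected in the same way, only the sum ending at C₄⁺ should give a ratio near EC/(1.8 × OC).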